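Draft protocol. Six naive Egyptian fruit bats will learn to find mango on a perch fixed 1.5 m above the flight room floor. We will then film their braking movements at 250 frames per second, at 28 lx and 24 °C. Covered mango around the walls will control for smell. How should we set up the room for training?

Comments. The obvious choice is to copy the filming conditions, which asks beginners to learn in a setting chosen for measurement. That can fail when the setting withholds information that learners need and practised animals can spare. Naive bats of this species may never reach criterion in near darkness, probably because they learn the layout by sight, so a dim test calls for lit training first.

Your filming, however, is at 28 lx, a level at which they do learn a perch's position. Use the test conditions from the first session.

1. Light the room to 28 lx and fix the perch in its final position.
2. Let the bats fly freely until they find its food.
3. Release them from varied locations, allowing three minutes of rest after landings.
4. Begin filming once each achieves 80% success on two consecutive days.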